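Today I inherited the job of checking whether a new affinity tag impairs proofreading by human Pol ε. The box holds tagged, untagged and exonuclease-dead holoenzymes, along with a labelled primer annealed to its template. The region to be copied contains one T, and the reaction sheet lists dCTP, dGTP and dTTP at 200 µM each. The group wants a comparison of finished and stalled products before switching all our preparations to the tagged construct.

My first question is whether this substrate can show a proofreading defect. I would worry if the lone base were C and the mix lacked dGTP. There, wild-type human Pol ε reads through about as freely as exonuclease-dead enzyme, chiefly by putting in A, and a damaging tag could go unnoticed. Here the lone base is T and the missing nucleotide is dATP. That is a suitable design, so I will follow the sheet.

1. I will measure extension with all four dNTPs and adjust the three preparations to equal polymerase activity.
2. I will give each a several-hundredfold excess of primer-template, so that an enzyme leaving a stalled product is unlikely to pick up another one.
3. I will keep the three nucleotides at 200 µM each. Dropping to cellular levels could remove the contrast I need.
4. I will incubate at 37 °C, quench a sample each minute for four minutes and resolve the products on a denaturing gel.
5. For every lane, I will calculate percent bypass as 100 × finished / (finished + stalled), without counting primer that was never extended.
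6. I will average the time points once I see that products increase, primer remains abundant and the percentage stays level. An upward drift would suggest rebinding, and I would repeat with less enzyme or shorter times.

Experience with this assay is uneven across labs, and few sequence contexts have been examined. I will therefore check that the exonuclease-dead control really exceeds untagged enzyme on our oligo.

With that established, the interpretation is straightforward. If tagged and untagged enzymes agree across repeats, I will report no detectable effect of the tag. A shift toward the dead control would be consistent with impaired proofreading. Either answer is a relative comparison under forced conditions, so I will not convert it into a mutation rate.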